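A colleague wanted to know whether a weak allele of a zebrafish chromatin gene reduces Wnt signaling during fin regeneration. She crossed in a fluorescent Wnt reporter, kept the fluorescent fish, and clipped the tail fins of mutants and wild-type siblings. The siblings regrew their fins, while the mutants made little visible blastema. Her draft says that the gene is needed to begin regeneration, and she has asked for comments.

The draft needs mutants that lack the reporter. Every mutant examined carries an insertion that healthy fish might tolerate but that could tip a weakened fin from slow regrowth into none. Normal regeneration in fluorescent siblings cannot exclude this. Such enhancement can occur with dpp-lacZ in fly eye discs, but whether this fish line does it is unknown.

Repeat the cross and keep the noncarriers, confirming them by genotyping. Clip wild-type and mutant siblings, each with and without the reporter, at one age and temperature. Score blastema formation and regrowth length without using fluorescence. Then compare the mutant's deficit among carriers with its deficit among noncarriers.

Decide whether regeneration starts from the noncarriers, and measure Wnt output in them through an endogenous target such as axin2. If carriers have a larger deficit, treat the reporter chromosome as a modifier, whether the cause is the construct, its position or linked variants. If the deficits match and the mutant phenotype has room to worsen, the reporter is reasonable to use under these conditions.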